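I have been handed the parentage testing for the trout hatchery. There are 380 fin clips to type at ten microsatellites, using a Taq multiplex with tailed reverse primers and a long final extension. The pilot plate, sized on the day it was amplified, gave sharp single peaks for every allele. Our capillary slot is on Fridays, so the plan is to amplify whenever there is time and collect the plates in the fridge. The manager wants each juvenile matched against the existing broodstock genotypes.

The wait in the fridge is what I need to change. Taq survives cycling, and even at 4°C it can add a second untemplated base to an already A-tailed allele. The proper peak, N, shrinks as N+1 grows. At a susceptible marker, the new peak could be about a quarter as tall as N within a working week. On the bench it could take over in days, leaving a tidy peak of the wrong size, and I might exclude a true parent. The same-day pilot tells me nothing about this.

Here is what I will do.

1. Above all, I will put every plate at −20°C straight after cycling. Three volumes of formamide or EDTA to about 3 mM would also work. EDTA has to tie up the magnesium, so I cannot get by with 1 mM. Beyond a week or so, I should verify that protection holds.
2. I will cycle one batch on a Friday and size aliquots immediately as references.
3. I will trim the Taq and final extension to what just removes the untailed N−1 peak, since both also encourage N+1.
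4. I will check the 5′ ends of the unlabeled primers. Risk runs G ≥ A > C > T, though that alone will not identify the troublesome markers. Our tails could contribute, so I will try untailed primers wherever I see a shift.
5. I will hold untreated and stabilized portions of the reference batch for a week, then calculate H(N+1)/[H(N) + H(N+1)] from peak heights at each marker. A rise confined to untreated portions points to continuing enzyme activity.

The evidence is narrow, the mechanism is inferred, and some mixes show no shift, so that check matters for our trout primers. If a plate has shifted, heating in fresh formamide will not remove the base. I will use a fresh trace or reamplify.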